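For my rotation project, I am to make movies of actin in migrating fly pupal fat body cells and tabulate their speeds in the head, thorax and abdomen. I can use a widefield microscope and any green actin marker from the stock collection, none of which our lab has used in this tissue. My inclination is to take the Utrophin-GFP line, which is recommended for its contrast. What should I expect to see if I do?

I should expect good labelling, but I could also get cells that are too slow. In this tissue Utrophin-GFP can reduce speed and create a dense, unusually stable meshwork, plus circular actin structures deeper in the cell. I might easily describe all that as normal biology. The slowing may come from stabilized actin, although the line's expression level, insertion site or background could be responsible instead. GMA-GFP is no escape, since it can alter speed without those structures.

LifeAct-GFP is the better choice, as it can label these cells with no detectable effect on speed. With it I expect visible cortical waves, along with enough non-cortical signal that I will have to score them by eye. I also expect the abdomen to be the slowest of my three regions.

Our particular line is unchecked, so my schedule has to include reporter-free animals.

1. I cross at 25°C to get Lsp2-Gal4, NLS-mCherry siblings with and without UAS-LifeAct-GFP.
2. I write down the largest speed bias I could accept in the table.
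3. I mount pupae to begin imaging 16 hours after puparium formation, then capture nuclei every 5 minutes for 3 hours. I never stretch that interval to fit in more animals from one group, because it would lower their measured speeds.
4. I generate tracks automatically, inspect them, and correct or drop the faulty ones. Only tracks of 1.5–3 hours go forward.
5. I calculate each pupa's mean speed for each region.
6. Within each region, I estimate the difference between genotypes and its confidence interval, counting pupae as the replicates.

I can't prove an effect is exactly zero, but I can exclude one that matters. Wide intervals will call for more pupae. If the intervals fall within my limit, the LifeAct-GFP speeds go in the table, and if they reveal a shift, I will fill it from the reporter-free siblings.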